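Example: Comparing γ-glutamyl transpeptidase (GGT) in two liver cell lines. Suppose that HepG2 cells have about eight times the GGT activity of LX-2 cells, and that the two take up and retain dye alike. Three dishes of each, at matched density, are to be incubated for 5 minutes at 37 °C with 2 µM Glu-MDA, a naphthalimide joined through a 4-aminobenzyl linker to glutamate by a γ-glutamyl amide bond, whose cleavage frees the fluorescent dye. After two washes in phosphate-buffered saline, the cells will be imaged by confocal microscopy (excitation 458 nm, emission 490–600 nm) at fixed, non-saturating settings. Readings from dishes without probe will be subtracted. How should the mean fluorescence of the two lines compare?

The signal depends on cleavage of the glutamyl bond, spontaneous loss of the linker and retention of the dye. Since uptake and retention are alike, the question is whether anything else makes dye or limits its production unequally.

Liver-derived cells contain other hydrolases and reactive metabolites, and probe-free dishes would not correct for dye released by them. However, a γ-glutamyl amide resists ordinary peptidases and esterases, and the acylated aminobenzyl linker stays intact until its amine is freed. Nonspecific release equal to the entire GGT signal of LX-2 would still leave a ratio of 9 to 2, or 4.5. Erasing the contrast would require a rate approaching that of HepG2 GGT itself, which is implausible in five minutes.

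The linker also does something besides release dye, since it leaves as an electrophilic aza-quinone methide that could modify the enzyme. Most of this short-lived species should be captured by water or other nucleophiles, and brief exposure to 2 µM probe is unlikely to disable much GGT. The low concentration does allow some substrate depletion over HepG2 cells, which would narrow the ratio, but the lines would converge only if both consumed much of the available probe.

The PBS washes remove some dye along with the unreacted probe, and they can loosen cells. Equal retention makes the fractional dye loss cancel, while losing a few cells hardly affects the mean intensity of those remaining. Brief washing at neutral pH should not shift the dye's brightness very differently in the two lines.

HepG2 should therefore be clearly brighter, by several-fold and approaching eightfold if cleavage remains roughly linear. Residual fluorescence from intact probe and modest depletion would tend to put the measured ratio somewhat below eight, but the difference can reasonably be read as higher GGT activity in HepG2.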